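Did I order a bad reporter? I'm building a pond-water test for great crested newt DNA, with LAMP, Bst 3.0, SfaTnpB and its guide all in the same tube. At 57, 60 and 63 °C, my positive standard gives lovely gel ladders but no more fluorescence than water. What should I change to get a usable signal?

**Best answer:** Turn the heat down before reordering. This pairing tends to work best around 46–48 °C, cooler than ordinary LAMP. Your ladders show only that the polymerase works. Fluorescence needs functioning nuclease, and because each activated molecule chops many reporters, a tube can glow while its gel lane looks empty. Whether hot tubes fail through heat damage or excess amplicon is unsettled.

Try every second degree from 42 to 54 °C with roughly 1,000 copies, comparing reporter fluorescence with water at each. Anything under 46 °C is exploratory. Don't be reassured by SfaTnpB cutting at 55 °C on its own, as that is just an upper bound.

Next, feed the nuclease a constant dose of heat-inactivated product, which also tests your reporter. See whether adding primers, polymerase or both dims it, and titrate those down if so.

Repeat the cooler settings with diluted standard and a fixed read time, keeping the most reliably sensitive one with negative water controls. Cool reactions may misprime, so finish by comparing with qPCR on pond extracts and smooth newt DNA.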